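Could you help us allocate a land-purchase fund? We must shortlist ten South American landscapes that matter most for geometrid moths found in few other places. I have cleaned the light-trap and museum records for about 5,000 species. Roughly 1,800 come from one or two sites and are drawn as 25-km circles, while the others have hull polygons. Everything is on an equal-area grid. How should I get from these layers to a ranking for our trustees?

Your ranking will depend heavily on how much weight those 1,800 moths receive. One circle covers about 1,960 km², so the customary score of one over range area values a moth trapped once at about fifty times one spanning 100,000 km². Yet the first may be just as widespread. You could end up buying land because someone once ran a lamp there.

First, keep the whole species list and assign **w = 1/(A + c)**, with A in km² and **c = 60,000** initially. That brings the fiftyfold advantage down to about 2.6. The constant has to be on the scale of plausible true ranges, so a few thousand will not do. Restricted moths still count about 17 times as much as those covering a million km².

Second, total the weights per cell and outline the best 10% of land.

Third, rerun with c set to 0, 5,000, 15,000, 30,000 and 120,000. Watch both the lone dots at trapping stations and any compact centers you trust on independent grounds. Take the smallest constant that loses most of the dots and keeps those centers. The figure of 60,000 is a judgment from the look of maps, untested against real ranges, so this inspection is essential. Too much damping would simply favor species-rich places.

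Fourth, lay a smoothed map of record density beside your result. Model log rarity with a random forest using that density, climate, elevation, biogeographic realm if it varies, and bird or mammal rarity. Tune it by spatial cross-validation, then predict with every cell at maximum density. Be prepared for a sizable share of the center area to drop out even after damping.

Finally, rank landscapes by their damped scores, favoring those that survive these checks, and tell the trustees which depend on c. Places that appear only in the prediction deserve an expedition before any purchase.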